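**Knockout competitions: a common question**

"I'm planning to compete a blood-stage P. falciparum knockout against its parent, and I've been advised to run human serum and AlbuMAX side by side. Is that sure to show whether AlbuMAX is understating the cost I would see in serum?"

Yes, within your assay's precision and for the lots you use. The gap can be large: one 3D7 EBA-140 knockout scarcely declines in AlbuMAX, but nearly halves relative to wild type each cycle in serum.

1. Adapt both lines separately to 10% serum and to 0.5% AlbuMAX II, using identical erythrocytes so that only the supplement varies.
2. Compete synchronized rings 1:1 in duplicate for five to eight cycles, so that differences accumulate.
3. Regress ln(knockout/parent) on cycles, because the negative slope gives the cost.
4. Keep both media unless their slopes agree within narrow errors.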